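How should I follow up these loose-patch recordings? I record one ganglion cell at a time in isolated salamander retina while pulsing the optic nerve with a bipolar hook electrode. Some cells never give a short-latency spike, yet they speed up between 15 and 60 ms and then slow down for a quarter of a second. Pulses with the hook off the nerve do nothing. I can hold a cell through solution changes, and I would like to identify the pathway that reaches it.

Treat the speeding and the slowing as two questions. It is natural to credit coupled neighbors for the speeding, but a missing antidromic spike and a silent off-nerve control cannot exclude an excitability change caused by nerve stimulation. That holds for a pipette just as for an array.

1. Choose cells firing above 1 Hz, so that slowing is measurable. In darkness, give 100–200 pulses, 1–1.5 seconds apart.

2. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each bin's rate against the 320 ms before the pulse by bootstrapping trials, with Bonferroni correction. Look for antidromic spikes near 5 ms in raw sweeps before calling the first bin direct activation.

3. Keep the cell and repeat in 100 µM meclofenamic acid, a gap-junction blocker. This is the deciding step. The slowing usually vanishes, which tells you the drug worked, while the speeding remains. Do not assign what remains to coupling.

4. In separate runs, apply 100 µM picrotoxin with 1 µM strychnine. Slowing that yields to both treatments points to coupled inhibitory amacrine cells.

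5. Raise potassium to 13 mM in place of sodium. Across your cells, see whether excitation becomes more common while the antidromic fraction holds steady. This is only a hint, because potassium also alters the network and which cells pass your rate cutoff.

6. If you add flicker, fit spike probability against the filtered stimulus at each delay, using a sigmoid with both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

Until you have drug data, call the speeding dependent on nerve stimulation. If it resists blockade, a brief change in intrinsic excitability is plausible. The evidence is thin and not specific to cells lacking antidromic spikes, so analyze yours as their own group. Incomplete block, excitatory synapses and efferent fibers all remain possible.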